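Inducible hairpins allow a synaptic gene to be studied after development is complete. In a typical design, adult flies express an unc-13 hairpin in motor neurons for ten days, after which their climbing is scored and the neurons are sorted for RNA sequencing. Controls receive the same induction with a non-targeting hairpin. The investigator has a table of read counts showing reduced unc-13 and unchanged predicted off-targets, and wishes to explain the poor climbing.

Those entries show that the hairpin works, but they cannot establish that only one gene was perturbed. Active-zone genes can decline together during prolonged silencing, sometimes nearly as far as if each had been targeted. The validation must therefore rest on the functional partners as well.

Before examining the remaining counts, list every close partner whose loss could impair climbing, including cac, Rim and Rbp. Because the outcome is behavioral, add Shaker, Shab, Hk, qvr and SKIP, which influence excitability, and use eag or para to detect a general decline. Estimate each fold change and its confidence interval from biological replicates. Absence from a list of significant genes does not demonstrate preservation; the interval must exclude a meaningful decrease.

Follow up reductions with immunostaining, and report them as part of a combined perturbation. A second, non-overlapping hairpin helps distinguish coupling from off-target silencing, while restoring a partner tests its contribution.

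Coupling need not be reciprocal. Rbp knockdown roughly halves unc-13 mRNA, whereas unc-13 knockdown can spare Rbp while lowering cac and Rim. These patterns rest on limited larval evidence and must be checked in adults.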